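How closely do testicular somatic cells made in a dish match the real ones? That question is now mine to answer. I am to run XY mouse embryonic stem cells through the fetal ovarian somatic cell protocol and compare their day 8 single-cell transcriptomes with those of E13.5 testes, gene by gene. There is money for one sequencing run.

Unchanged, this protocol would spend my run on female-like cells. Neither the Y chromosome nor more FGF9 overcomes that.

I'll keep 14 μM CHIR99021 for days 0–2 after aggregating epiblast-like cells, since Nr5a1 depends on it. On day 4, I'll add 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9. That gives Sertoli-like cells, which support spermatogenesis through haploid cells in cultured testes, though I can't assume so beyond one reporter line.

I'll make libraries only if, on day 8, Nr5a1-positive cells have gained Amh and lost Foxl2 compared with vehicle.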